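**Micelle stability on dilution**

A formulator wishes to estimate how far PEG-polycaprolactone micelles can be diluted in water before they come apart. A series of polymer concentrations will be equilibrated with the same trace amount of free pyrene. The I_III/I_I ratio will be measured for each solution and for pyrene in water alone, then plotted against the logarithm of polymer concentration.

The usual approach reads a falling ratio as loss of hydrophobic cores. Its flaw appears with pyrene attached to the chain ends of poly(morpholine-2,5-dione) nanoparticles, which start near the water value and rise as they degrade. Here, however, the probe is free. It partitions into the polycaprolactone cores, giving a ratio well above that in water, and returns to water as the micelles disappear. The conventional reading therefore holds. Interpret the fall as disassembly, and take the concentration where the curve meets its water-like plateau as the apparent critical micelle concentration.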